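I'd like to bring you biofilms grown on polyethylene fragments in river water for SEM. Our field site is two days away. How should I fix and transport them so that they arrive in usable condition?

Fix them at the river in buffered 2.5% glutaraldehyde and transport them submerged and cold. Two days in fixative is fine, provided they never dry or freeze.

1. Prepare EM-grade glutaraldehyde in 0.05 to 0.1 M phosphate or HEPES buffer, pH 7.2. Fill screw-cap vials in a fume hood before leaving and keep them chilled.
2. Hold fragments by the edge, cut them to 5 to 10 mm if necessary, and notch a corner to identify the face of interest.
3. Dip them gently in filtered river water to remove loose silt.
4. Wearing gloves and eye protection, transfer each immediately to its own vial, with at least ten times its volume of fixative. Polyethylene floats, so leave minimal headspace, which also limits sloshing.
5. Label in pencil, double-bag with absorbent material and carry at about 4 °C, away from direct contact with ice packs.

Bring at least three fragments per condition, plus unexposed polyethylene for comparison. Preserve separate pieces for any DNA work.

If glutaraldehyde is unavailable, use 4% buffered formaldehyde. As a last resort, 70% ethanol keeps diatom shells well but shrinks cells and matrix.

Please send your arrival date, sample count and fixative beforehand, and leave dehydration, drying and coating until you arrive. Include a spare piece for testing the drying method, since critical point drying can distort some plastics.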